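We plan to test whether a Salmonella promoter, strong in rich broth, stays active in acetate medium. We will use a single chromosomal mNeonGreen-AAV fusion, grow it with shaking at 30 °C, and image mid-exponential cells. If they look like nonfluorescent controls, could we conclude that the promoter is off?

That reading assumes a tool behaves as it did where it was characterised, and such assumptions hide real differences. Chemists who apply simple hydrolysis rules to certain amine-bearing polymers, for instance, badly overestimate how well mild acid preserves them.

Your expectation of visible AAV signal comes mostly from plasmids. With one copy, even a strong promoter can look dark, probably because the protein is degraded before maturing. You might call an active promoter off.

So darkness would be inconclusive. Labs get mixed results, so check an untagged fusion at the same locus in acetate. If only that one glows, suspect the tag. To follow declines, start with ASV, which can already give the unusually tag-sensitive mNeonGreen a half-life around an hour, and measure its decay in your medium.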